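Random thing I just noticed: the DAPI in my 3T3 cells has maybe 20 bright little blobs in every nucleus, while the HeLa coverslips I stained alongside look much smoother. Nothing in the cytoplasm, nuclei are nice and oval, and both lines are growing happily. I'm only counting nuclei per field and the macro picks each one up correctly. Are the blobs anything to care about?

No, those are chromocenters, which are normal in mouse cells such as 3T3. Mouse chromosomes carry large blocks of AT-rich satellite DNA beside their centromeres, and these cluster into compact spots that stain brightly because DAPI prefers AT-rich DNA. Around 20 per nucleus is typical. HeLa cells are human and lack such prominent clusters, so their nuclei look smoother.

Since your macro already counts each nucleus correctly, you can carry on as you are.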